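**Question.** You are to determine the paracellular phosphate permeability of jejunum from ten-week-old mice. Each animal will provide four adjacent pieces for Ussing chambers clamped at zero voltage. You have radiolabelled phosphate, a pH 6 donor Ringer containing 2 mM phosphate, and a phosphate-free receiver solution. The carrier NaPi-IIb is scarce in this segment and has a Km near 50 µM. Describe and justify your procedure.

**Model answer.** Voltage could drive an ion across the tissue, but the clamp removes that concern. The harder problem is that the receiver collects a total, while the question asks for one part. Whenever several sources feed a measurement, naming it after one exaggerates that source. Counting every colony from disinfectant-treated stagnant water as a mycobacterium, for example, inflates the count because other survivors grow too.

Here, phosphate carried through cells arrives alongside phosphate diffusing between them. Dividing absorptive flux by concentration would make the junctions seem too permeable.

A scarce, saturated carrier can still supply much of the flux, because saturation only caps its contribution and diffusion may be smaller still. In mouse jejunum, absorption exceeds reverse flux at 2 mM, although the two are similar at 70 mM. I would therefore measure apical-to-basolateral flux, Jab, in two pieces, and reverse both gradient and tracer in their neighbours to obtain Jba. Only if these match would I call the flux passive. If Jab is larger, I would report Jab − Jba as the active estimate and Jba divided by 2 mM as the approximate paracellular permeability.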